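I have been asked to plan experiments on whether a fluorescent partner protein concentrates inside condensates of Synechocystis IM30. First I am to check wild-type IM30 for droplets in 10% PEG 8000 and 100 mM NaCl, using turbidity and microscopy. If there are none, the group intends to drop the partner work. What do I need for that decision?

That check alone would end the project for the wrong reason. Assembled IM30 aggregates in this mixture, whereas disassembled IM30 makes droplets. I need a second sample of 32 µM protein in the same PEG and salt, buffered with 20 mM HEPES at pH 7.6, with urea at a final 3 M to break up the barrels. Both products are turbid, so I'll distinguish them by differential interference contrast after fifteen minutes. I'll cross-check with assembly-defective IM30* without urea, then use its droplets for the partner experiments.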